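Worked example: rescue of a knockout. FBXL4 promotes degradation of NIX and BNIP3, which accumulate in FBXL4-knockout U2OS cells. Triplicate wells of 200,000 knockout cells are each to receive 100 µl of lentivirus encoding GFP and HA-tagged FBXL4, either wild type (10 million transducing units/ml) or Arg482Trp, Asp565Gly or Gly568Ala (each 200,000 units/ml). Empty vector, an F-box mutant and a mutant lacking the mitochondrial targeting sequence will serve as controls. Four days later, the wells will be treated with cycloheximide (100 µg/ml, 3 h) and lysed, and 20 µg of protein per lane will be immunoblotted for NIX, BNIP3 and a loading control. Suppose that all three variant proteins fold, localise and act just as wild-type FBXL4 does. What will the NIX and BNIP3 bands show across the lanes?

Lentivirus rescues only the cells it transduces, while a blot averages the whole well. Wild-type virus supplies 1,000,000 units to 200,000 cells, a multiplicity of 5, which should transduce roughly 99%. Each variant supplies 20,000 units, a multiplicity of 0.1, reaching roughly 10%.

Could too little FBXL4 then masquerade as impaired function? Here it will. With no selection or GFP sorting, about 90% of cells in the variant wells remain knockouts. Even complete rescue in the rest lowers total NIX and BNIP3 by only about a tenth, and cycloheximide cannot make FBXL4 act in cells that lack it.

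The NIX and BNIP3 bands will be faint with wild type and strong with empty vector and the F-box and targeting mutants. All three variant lanes will also be strong, close to empty vector, despite encoding fully functional proteins, and the loading control will be even. To test function, match the multiplicities or sort GFP-positive cells, and confirm comparable expression with an HA blot.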